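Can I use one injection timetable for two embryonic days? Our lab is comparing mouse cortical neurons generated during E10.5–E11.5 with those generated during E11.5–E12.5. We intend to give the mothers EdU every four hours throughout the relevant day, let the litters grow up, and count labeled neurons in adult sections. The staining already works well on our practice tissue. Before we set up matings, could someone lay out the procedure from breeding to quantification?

Use a different timetable for each day. Four-hourly dosing is attractive because few dividing cells escape it, but your experiment also needs mothers to deliver and raise their young. At 15 mg/kg in ICR dams, you can expect a little over half the pups to mature after the earlier window and hardly any after the later one. The apparent difference in tolerance shows up as stillbirth and abandonment.

Begin by choosing a robust maternal strain, such as ICR, with the sire supplying any transgene. Call noon on the day of the plug E0.5, and treat each female during one window only.

Your early group can keep six intraperitoneal doses of 15 mg/kg at four-hour intervals, totaling 90 mg/kg. Breed enough to absorb roughly 40% loss. Cut the late group to four doses at six-hour intervals, totaling 60 mg/kg, for example at 12:00 on E11.5 and then 18:00, 00:00 and 06:00.

Before scaling up, watch a few litters through delivery and suckling, and tally dead and deserted pups. This matters because survival on four doses has not been pinned down, and other strains, stages or analogs may behave differently. Respond to high mortality by removing injections and lengthening the gaps. Nobody can promise that smaller, equally frequent doses will work, as the effects of the drug and of handling have not been separated.

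Next, check newborn brains against those from a dam injected once. Labeled subplate neurons should be around five times as dense in the late group and six times in the early group.

Finally, stain adults for EdU and NeuN. Coverage equals double-positive cells divided by total NeuN-positive cells in your layer, which for 6b is the 50 µm strip overlying the white matter. Sample from rostral to caudal, because coverage varies by region. Label is inherited through divisions, so the cohorts may overlap, and a sum near 100% cannot establish that you caught every cell.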